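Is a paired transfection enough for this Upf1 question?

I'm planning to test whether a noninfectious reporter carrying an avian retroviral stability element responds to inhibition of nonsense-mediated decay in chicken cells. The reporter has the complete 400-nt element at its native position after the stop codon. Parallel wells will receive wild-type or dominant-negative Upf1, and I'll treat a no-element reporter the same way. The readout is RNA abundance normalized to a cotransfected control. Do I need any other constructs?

No, those two reporters answer your question.

Extra constructs matter when you shorten this element to find its limits. Several successive 3' cuts impair it, while deeper ones that remove the whole adjoining hairpin restore protection. People mapping it must therefore continue past that structure and take the shortest active version. They also need to keep the flanks when relocating it, because the core alone can fail at another site.

You have the complete element in its usual position in both conditions. Nothing is being trimmed or moved, and you are drawing no boundary.

For each reporter, divide normalized RNA under dominant-negative Upf1 by normalized RNA under wild-type Upf1. Repeat this in independent transfections and report the ratios with their uncertainty. Protected RNA should stay near its normal level, giving a ratio close to one. The no-element RNA should rise, which shows that you really inhibited decay and makes a flat response from the other reporter meaningful.

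Go ahead with the paired design as you have written it.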